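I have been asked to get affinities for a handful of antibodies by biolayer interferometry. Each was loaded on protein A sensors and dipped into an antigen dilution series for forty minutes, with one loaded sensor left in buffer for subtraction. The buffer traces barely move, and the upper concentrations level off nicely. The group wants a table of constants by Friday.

Before fitting, I need to know what those level stretches mean. My buffer sensor reports how fast free antibody leaves protein A. Some antibodies leave faster with antigen bound, so a plateau could be binding offset by shedding, however steady the reference. Neither subtracting that reference nor dividing by its remaining fraction would correct this.

For each pair, I will load sensors equally and record up to two hours in the highest antigen concentration, an unrelated protein, and buffer. I will also put antigen on an unrelated antibody. Then I will read the raw traces. If only the matching pair turns over and falls faster than the reference, antigen is inducing release. Crossing below the reference would be strong evidence, though staying above it clears nothing.

Affected antibodies get remeasured after covalent coupling to amine-reactive sensors. The rest can keep ordinary subtraction, but with associations this long I want matching covalent curve shapes and constants before signing off. Sharing a constant region does not let one antibody vouch for another.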